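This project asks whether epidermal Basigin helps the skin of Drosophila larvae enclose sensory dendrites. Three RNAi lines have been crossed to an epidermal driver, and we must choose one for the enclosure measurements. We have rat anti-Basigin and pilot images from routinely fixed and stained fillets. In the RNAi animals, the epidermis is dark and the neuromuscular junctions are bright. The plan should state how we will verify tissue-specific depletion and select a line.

**Basis for selection.** The pilot images will not be used. Even normal epidermis can appear negative when fixation precedes this antibody, while junctions stay bright. An ineffective RNAi line could thus resemble a perfect tissue-specific knockdown.

**Staining.** Driver-only and RNAi fillets will receive primary while still alive, for 15 minutes at room temperature, starting at 1:100 in saline without detergent. They will be rinsed in PBS three times for 3 minutes each, then fixed at once in 4% paraformaldehyde for 18 minutes. Subsequent blocking, anti-HRP, anti-Coracle and secondary steps will use Tween-20, initially 0.3%, and never Triton X-100. Fixed-first and no-primary controls will share the same imaging settings.

**Acceptance rule.** A batch will count only if driver-only epidermis shows border labeling above no-primary background. We will adjust dilution on that signal and confirm its pattern with a GFP protein trap.

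**Decision.** We will advance the line with the clearest loss at epidermal borders away from dendrites, since dendritic signal may be neuronal. Support for this stain is qualitative, so we will not claim an exact percentage of depletion.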